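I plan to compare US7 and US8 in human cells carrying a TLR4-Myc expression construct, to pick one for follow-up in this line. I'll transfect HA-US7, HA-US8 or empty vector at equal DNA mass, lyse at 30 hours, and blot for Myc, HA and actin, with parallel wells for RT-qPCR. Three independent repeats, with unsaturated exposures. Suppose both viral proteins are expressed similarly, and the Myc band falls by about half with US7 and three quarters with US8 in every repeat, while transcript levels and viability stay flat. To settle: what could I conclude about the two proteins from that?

I first want to check what a Myc blot assumes. Quantitative blotting works best on soluble proteins that extract completely, stay unaggregated and keep their epitope. TLR4 is a glycosylated membrane protein, so a weaker band could reflect a shift to another glycoform or into insoluble material. However, it spans the membrane only once and normally extracts well in detergent, and Myc is a linear epitope unaffected by glycosylation. Redistribution would have to hide half to three quarters of the receptor, which seems unlikely with ordinary strong lysis and both glycoforms counted.

Next I wonder whether a tagged, construct-driven receptor behaves like the native one. Overexpression can leave more TLR4 in the endoplasmic reticulum, short of partners such as MD-2, and so change its exposure to viral proteins. That could alter the size of either effect on endogenous TLR4. But the choice is for follow-up in this same line, so TLR4-Myc is the relevant material, and both proteins face the same pool of it.

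Could unequal delivery create the ranking? Untransfected cells would dilute either effect, so US7 would have to reach only about two thirds as many cells as US8 to explain the gap. With equal DNA, similar signals from the same HA tag and the same ordering in three repeats, I have little reason to suspect that. Flat transcripts and viability also argue against promoter competition or cell loss.

I would conclude that both proteins lower steady-state TLR4-Myc at a post-transcriptional step, and that US8 does so more strongly at comparable expression, leaving about 25% of control against 50% for US7. I would pick US8 for follow-up in this line. Whether it acts by speeding degradation, and by which route, is a question for that follow-up.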